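# Comparing disulfide-linked oligomers by western blot

## When does a non-reducing gel hide a difference?

It can hide one when every sample runs entirely as oligomers. The cysteine-rich protein FLAG-GS3, overexpressed in rice protoplasts, runs this way in both wild type and a glutaredoxin mutant. After partial reduction with 4% β-mercaptoethanol (β-ME), the mutant is more oligomerized than wild type.

This masking is known for one construct and one genotype pair. GS3-FLAG, tagged at the other end, gives a mixture of monomers, dimers and oligomers in protoplasts, as does GS3 made in E. coli. For such mixtures, an ordinary non-reducing gel is right. Whether masking affects other cysteine-rich proteins, GS3 at native levels or thiol-blocked plant lysates isn't established.

## What does a difference under partial reduction mean?

GS3 oligomers are held by intermolecular disulfides and depend mainly on the cysteine-rich tail. The glutaredoxin reduces these bonds in vitro, which supports a real genotype difference. Partial reduction might expose it by freeing lightly crosslinked subunits first, but this hasn't been shown. Crosslinking during extraction, combined with unequal expression or loading, could also contribute. Match expression and loading, and report oligomer remaining after treatment, rather than the fraction in living cells.

## How do I set up the comparison?

When non-reduced samples are all oligomer, compare them under the same partial reduction. Prepare lysates without glutathione or other reductants, then treat aliquots with identical protein concentration, β-ME dose, time and temperature. Exact conditions for the 4% treatment aren't established, so start with 4% as the final concentration and don't assume the oligomers survive boiling in it.

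A workable way to block free thiols in E. coli preparations is N-ethylmaleimide (NEM), 100 mM at lysis and 50 mM in washes, at pH 7.5. This lowers GS3 oligomers, though it isn't proven to improve genotype comparisons. Remove excess NEM before reduction, because it consumes β-ME.

Run samples on 10% SDS-PAGE, keeping non-reduced lanes apart because β-ME diffuses. Transfer the whole gel, including the wells. For each lane, calculate oligomer/(monomer + dimer + oligomer).

## Which condition should I use for my protein?

Lyse sample halves with and without NEM, then blot each at 0 and 4% β-ME. If NEM increases monomer, keep blocking. If blocked, non-reduced lanes show mixtures, compare those. Otherwise, use 4% if it gives mixtures, lower it if only monomer appears, or raise it if only oligomer appears. If nothing shifts, suspect aggregation.

If you can't run this check and your non-reduced samples are all oligomer, compare them at 4% β-ME with matched expression and loading, using independent preparations.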